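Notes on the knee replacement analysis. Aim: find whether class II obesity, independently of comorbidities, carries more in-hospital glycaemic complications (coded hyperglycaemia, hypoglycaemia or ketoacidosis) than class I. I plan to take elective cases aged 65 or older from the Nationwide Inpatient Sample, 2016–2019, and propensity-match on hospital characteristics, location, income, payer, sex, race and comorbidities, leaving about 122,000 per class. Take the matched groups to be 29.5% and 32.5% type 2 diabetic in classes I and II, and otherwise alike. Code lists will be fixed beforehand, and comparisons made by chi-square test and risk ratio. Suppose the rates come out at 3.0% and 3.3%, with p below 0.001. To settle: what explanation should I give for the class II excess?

If this analysis reached a wrong conclusion with every check passed, the likeliest source would be the judgement that the matching was good enough. Diabetes prevalences of 29.5% and 32.5% give a standardised difference of about 0.065, comfortably below the customary 0.1. That check, however, ignores how strongly a covariate predicts the outcome. Coded hyperglycaemia, hypoglycaemia and ketoacidosis occur largely in people with diabetes, and many of the relevant codes are themselves diabetes codes. Neither fixed code lists nor a small p value would expose this.

The imbalance can be sized directly. If all events occurred in diabetic patients, the class I rate among them would be 3.0/29.5, or about 10.2%. The class II rate would be 3.3/32.5, also about 10.2%. The prevalence ratio of 1.10 equals the observed risk ratio, so the imbalance is large enough to produce the entire excess.

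Some patients without diabetes will have stress or steroid hyperglycaemia coded, which could weaken this argument. Yet even if 1% of them had an event, as a rough illustration, the diabetic rate would be about 7.8%, and the imbalance would still produce 0.2 of the 0.3 percentage points. The remainder would be comparable to the sampling error of the difference, whose standard error is about 0.07 points.

The explanation to give is that the class II excess is most likely residual confounding by type 2 diabetes, because that group contains about a tenth more diabetic patients. Obesity may have contributed to their diabetes, but that is not the independent effect being sought. The analysis should match exactly on diabetes status, or stratify by it, and report diabetic and non-diabetic patients separately. Diabetes should be defined without regard to whether a glycaemic complication was coded. The adjusted risk ratio is expected to be close to 1.0.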